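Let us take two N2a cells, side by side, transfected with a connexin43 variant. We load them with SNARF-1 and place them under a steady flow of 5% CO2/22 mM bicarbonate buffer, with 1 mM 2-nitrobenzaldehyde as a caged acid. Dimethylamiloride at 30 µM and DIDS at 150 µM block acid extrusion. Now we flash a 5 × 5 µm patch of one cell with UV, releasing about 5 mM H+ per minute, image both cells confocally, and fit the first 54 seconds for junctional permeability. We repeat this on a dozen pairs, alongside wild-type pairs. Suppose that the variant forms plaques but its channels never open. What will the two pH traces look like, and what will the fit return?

Protons travel between coupled cells mainly on mobile buffers passing through open channels. N2a cells have very little endogenous coupling, so closed plaques should confine the acid to the flashed cell. Over 54 seconds, uncaging delivers about 4.5 mM acid. Taking this as a whole-cell average, with a rough buffering capacity of 25 to 45 mM per pH unit, the fall should be 0.1 to 0.2 units.

The buffer does offer a possible bypass, because acid converts bicarbonate into CO2, which could enter the neighbour and acidify it. However, production is at most about 0.08 mM per second, and CO2 escapes a cell this small in roughly a tenth of a second or less. The excess is therefore around 10 µM or less, against 1.2 mM clamped by the flowing solution. Most escapes into the bath, and even the full excess would shift the neighbour by only a few thousandths of a unit. Mimicking coupling would take roughly ten times more.

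Nitrobenzaldehyde is present in both cells, so scattered UV could also release acid in the neighbour. With the small patch placed away from the junction, this should be a minor fraction of the direct dose. The inhibitors can fluoresce under UV, but SNARF-1 is excited and read at much longer wavelengths, and its ratio largely cancels bleaching. Their inhibition of transport should leave only a slow drift common to both cells.

The flashed cell should thus acidify steadily, by roughly 0.1 to 0.2 units, while its neighbour stays essentially flat. The fit should return a junctional permeability indistinguishable from zero, or a small floor value like that of untransfected pairs. Wild-type pairs should instead show a delayed fall in the neighbour, a smaller gap between the traces and a clearly positive permeability.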